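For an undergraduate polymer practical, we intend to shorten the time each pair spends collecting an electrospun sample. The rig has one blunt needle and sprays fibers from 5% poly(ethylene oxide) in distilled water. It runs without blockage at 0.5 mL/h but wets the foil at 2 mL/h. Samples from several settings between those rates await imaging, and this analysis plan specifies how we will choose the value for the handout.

Most people would choose the quickest setting that still lands dry, and that is correct here. Pushing far past failure pays with ethyl cellulose in ethanol/water, where very fast flow probably prevents tip crusting and ethanol loss may precipitate the fibers. Our solution contains only water as solvent and never blocks, so more flow would just land wetter. We will image the samples, reject any with beads or fusion, and rerun the fastest survivor in the teaching room before printing its value.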